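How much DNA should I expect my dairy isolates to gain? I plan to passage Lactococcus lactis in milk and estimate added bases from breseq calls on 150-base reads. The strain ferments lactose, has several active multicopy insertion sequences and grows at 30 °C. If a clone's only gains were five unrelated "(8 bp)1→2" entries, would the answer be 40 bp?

You would be summing lengths inferred from reads too short to cross some possible additions. Where added material repeats something already present, its reads have another place to align, so the total can come out far too low.

That probably explains why, in Halobacterium, breseq can list just the few target bases duplicated by an arriving element and omit the element itself. Your strain has the same ingredients, and one size recurring at five loci is suggestive. The gain could be nearer 5 kb than 40 bp, although this needs testing in Lactococcus with your software version.

Regard the five as probable insertions for now, and compare eight bases with your elements' known target lengths. Run flanking PCR on clone and ancestor, with extension sufficient for several kilobases, and sequence the product ends. Add the element's length plus 8 bp for each insertion, and 8 bp alone for each verified tandem repeat.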